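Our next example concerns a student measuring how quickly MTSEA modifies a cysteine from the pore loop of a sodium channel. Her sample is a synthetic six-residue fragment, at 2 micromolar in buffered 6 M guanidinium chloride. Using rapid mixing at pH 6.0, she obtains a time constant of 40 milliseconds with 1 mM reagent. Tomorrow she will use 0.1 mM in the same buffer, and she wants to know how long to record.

Before we scale a rate, we should ask whether anything besides the chemistry could set the pace. In an intact channel, a reagent may bind and then wait for the protein to uncover the cysteine. That can put a floor under the time constant, so that diluting a millimolar solution slows modification much less than you would predict.

Now look at what is in her syringe. Six residues in denaturant have no pore to hold the reagent and no stable fold to hide the thiol. There is no slow exposure step, and we can treat this as an ordinary bimolecular reaction.

So write τ = 1/(kC). With τ at 0.040 seconds and C at 0.001 molar, the apparent rate constant is 25,000 per molar per second. Her pH stays the same, so the fractions of thiolate and charged reagent stay the same too. The diluted reagent is still in fiftyfold excess, which keeps the time course exponential.

Tenfold dilution therefore gives a time constant of 0.4 seconds. She should record for five of those, or two seconds, to capture about 99 percent of the reaction.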